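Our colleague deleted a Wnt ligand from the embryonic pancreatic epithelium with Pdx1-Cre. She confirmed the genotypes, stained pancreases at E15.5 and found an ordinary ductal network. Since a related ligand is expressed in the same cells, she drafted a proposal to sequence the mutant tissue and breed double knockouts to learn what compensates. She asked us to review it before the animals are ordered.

Most people would start, as she did, by looking for the paralog that took over. That assumes the first ligand is gone. A driver can start early and still delete a particular allele poorly, and the remaining cells may secrete enough for everyone. She could spend a year explaining compensation that never occurred.

We recommend making the proposal conditional on two checks. She should quantify the floxed exon in sorted epithelium while the ducts are forming. She should also delete with an independent pancreatic epithelial driver, alongside Cre-only animals, and score structures formed after it becomes active. A later driver sometimes uncovers what the customary one misses. Findings across labs are mixed, so she needs to test her own pairing.

If deletion is partial, a flox/null cross leaves only one allele to remove per cell. If loss is timely and near-complete, the second driver matters less and the double knockout is justified.

Meanwhile, her preliminary data should say that Pdx1-Cre mutants showed no ductal defect at E15.5, leaving open whether the epithelium requires the ligand.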